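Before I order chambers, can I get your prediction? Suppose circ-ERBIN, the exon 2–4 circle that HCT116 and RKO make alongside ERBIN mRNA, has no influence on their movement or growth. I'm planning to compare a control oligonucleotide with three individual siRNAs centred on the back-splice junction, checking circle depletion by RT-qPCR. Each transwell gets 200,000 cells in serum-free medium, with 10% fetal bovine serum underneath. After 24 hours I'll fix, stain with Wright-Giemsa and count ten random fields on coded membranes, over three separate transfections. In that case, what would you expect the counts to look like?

If the circle does nothing, any real difference would have to come from something else the siRNAs do. The first candidate is linear ERBIN, since both halves of the junction occur in that message and ERBIN protein can influence signalling and motility. However, a centred siRNA has only about nine to eleven contiguous bases matching either site. Efficient Argonaute cleavage needs pairing through the seed, across the cut site opposite bases 10 and 11, and several bases beyond. A half match is therefore unlikely to give the substantial protein loss needed to alter migration. The exception would be a chance resemblance between the start of exons 2 and 5, or the ends of exons 1 and 4, which a quick alignment will reveal.

The other candidate is seed-mediated repression of unrelated transcripts, which can shift migration for an individual siRNA. Your three necessarily overlap, but moving the sequence by even a base or two changes the seed and much of its target set. At a modest dose, roughly 10 nM, one might stray somewhat from the control, but a large shift in the same direction with all three in both lines is unlikely.

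I would expect about the same counts for the control and all three siRNAs within each cell line, even with good circle depletion by RT-qPCR. As a rough guide, individual transfections might fall 20 to 30% either side of the control, with no consistent direction and no relationship to the degree of knockdown. HCT116 and RKO may well differ from each other in absolute counts. Go ahead and order the chambers, and run a linear ERBIN primer pair outside exons 2–4 on the same cDNA to confirm that the message is spared.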